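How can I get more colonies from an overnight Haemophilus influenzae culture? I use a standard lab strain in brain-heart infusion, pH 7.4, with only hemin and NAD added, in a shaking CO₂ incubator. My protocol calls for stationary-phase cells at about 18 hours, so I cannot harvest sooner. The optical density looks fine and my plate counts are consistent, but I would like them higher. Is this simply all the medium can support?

Probably not. Try starting at pH 9.0. It sounds harsh, but H. influenzae grows well from there and pulls the pH down as it goes. Expect something like four times as many live cells at 18 hours as you would get from pH 7.5, most likely because the extra base takes up acidic waste. A healthy optical density tells you little, since dead bacteria contribute to it.

For 100 ml, dissolve 3.7 g of powder in 90 ml of water and autoclave for 15 minutes at 121 °C. Once it is cool, take it to 9.0 with 1 M NaOH, top up and sterile-filter. NAD breaks down in base, so add it (2 µg/ml) with the hemin (10 µg/ml) as you inoculate.

There isn't much evidence across strains or harvest times. Run 7.5, 8.5 and 9.0 side by side with matched inocula on three nights, and go with the best plate count at your actual harvest. Check again if you switch to room air. Don't try this with added ornithine, because decarboxylase-positive strains then raise the pH and can die almost completely.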